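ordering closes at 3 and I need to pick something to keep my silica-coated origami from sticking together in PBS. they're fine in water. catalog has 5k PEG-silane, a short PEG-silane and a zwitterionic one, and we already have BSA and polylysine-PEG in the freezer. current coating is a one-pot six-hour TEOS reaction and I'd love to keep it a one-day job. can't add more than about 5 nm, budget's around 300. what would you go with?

I'd order the 5k PEG-silane. PBS screens the charge keeping your particles apart, and 5k gives a steric barrier of roughly 3 to 5 nm. Short PEG protects less reliably. Choose the zwitterionic one instead if 5 nm is a hard ceiling, or get both if the budget stretches.

Add it freshly dissolved at hour six, starting around 1 mM, react for two to three hours, then wash. Remove the magnesium before switching to PBS, and compare DLS in water and PBS after an hour. If they still clump, let the grafting run overnight.

Your polylysine-PEG is a free fallback worth trying today, at about 0.1 mg/mL for 30 minutes. Add the particles to the polymer to limit bridging. I'd skip BSA, which could exceed your size limit.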